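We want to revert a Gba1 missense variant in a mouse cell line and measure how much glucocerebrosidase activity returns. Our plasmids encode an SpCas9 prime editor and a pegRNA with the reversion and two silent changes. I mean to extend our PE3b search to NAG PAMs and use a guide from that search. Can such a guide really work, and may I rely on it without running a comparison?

Yes, it can work, and yes, you should include NAG in the search. Restricting yourself to NGG discards guides of a kind that, at a minimum of one site in a mouse cell line, yields about 1.4 times the correction obtained with no nicking guide. Indels there are well short of 1%, with plasmid delivery and silent changes as in your plan.

You still need the comparison, because that gain is not known to carry over to other loci or to exceed what an NGG guide would give. Enzyme activity alone cannot separate poor correction from correction offset by disrupted alleles.

Set up three transfections each of the NAG guide, your best NGG guide, whether PE3b or PE3, and a non-targeting guide. Leave the editor, pegRNA and total guide amount unchanged between them. Sequence Gba1 for reversion and indels, and use untreated cells to judge background.

Keep the NAG guide if it gives the most reversion among conditions with acceptable indels. Otherwise, run the enzyme assay with the condition that does, even if it has no nicking guide.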